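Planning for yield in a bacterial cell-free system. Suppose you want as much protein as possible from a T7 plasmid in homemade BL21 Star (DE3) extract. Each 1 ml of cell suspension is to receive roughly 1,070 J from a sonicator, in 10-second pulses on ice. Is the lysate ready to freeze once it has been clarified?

The energy is about twice the routine 540 J/ml, so this lysate will be over-sonicated. Although run-off is customarily skipped in this strain, and more warmth seems unlikely to help, it raises protein yield at this energy. Complete recovery is not assured. For routine batches, use about 540 J/ml and omit the step. For any batch given 1,070 J/ml, incubate the clarified lysate for 1 hour at 37°C, spin it again for 10 minutes at 12,000 RCF and 4°C, and freeze the supernatant.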